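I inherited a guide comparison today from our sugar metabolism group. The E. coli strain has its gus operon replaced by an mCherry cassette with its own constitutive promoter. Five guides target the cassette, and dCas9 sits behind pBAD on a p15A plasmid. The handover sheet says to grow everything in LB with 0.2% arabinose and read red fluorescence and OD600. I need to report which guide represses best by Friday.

Could the inducer lower my signal by itself? With native gusA it could, probably through catabolite repression, and I would then skip arabinose and let leaked dCas9 do the work. But this cassette only occupies the gus location. Its promoter is constitutive, so I have no catabolite-sensitive target to protect.

I will follow the sheet, giving 0.2% arabinose to all five strains and a no-guide control. After several doublings, I will calculate fluorescence per OD600, subtract the value for nonfluorescent cells, and rank guides by the control-to-guide ratio.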